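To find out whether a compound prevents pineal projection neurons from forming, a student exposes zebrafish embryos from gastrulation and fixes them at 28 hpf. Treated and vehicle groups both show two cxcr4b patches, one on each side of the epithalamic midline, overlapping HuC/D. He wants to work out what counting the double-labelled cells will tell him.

The cells he wants are pineal, and at this age they dominate the stain. Epithalamic cxcr4b signal is the sum of pineal and habenular contributions. At 28 hpf, the habenular term is zero or a few left-sided cells, so the total approximately equals the pineal term. This would defeat a test for habenular progenitors, whose loss would barely alter the total. For his question, it means that the patches report the intended population. He should count double-labelled pineal cells in each embryo and compare stage-matched groups as planned, reading the patches as retained projection neurons.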